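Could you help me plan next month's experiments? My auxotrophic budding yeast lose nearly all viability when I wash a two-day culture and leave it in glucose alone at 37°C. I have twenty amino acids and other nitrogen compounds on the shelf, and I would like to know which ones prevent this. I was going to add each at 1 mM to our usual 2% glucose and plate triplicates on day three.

The most valuable change is to lower the glucose. Your 2% is 110 mM, whereas killing can be maximal by about 10 mM. The surplus hardly changes the untreated counts, but it can erase around three logs of rescue. Your triplicates could agree perfectly and still miss useful compounds.

First, expose untreated cells to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Use washed 48-hour cultures at OD600 1.3, with 2% sorbitol for osmotic support, and incubate for 72 hours at 37°C. Pick the first dose at which survival stops falling, and plate enough cells to show that you have not simply run out of detectable colonies. If you cannot titrate, begin with 10 mM, or 1.8 g/L.

Next, screen at that dose, with 110 mM alongside as the harder challenge. Try each compound at about 1, 10 and 110 mM where solubility allows, because poor nitrogen sources may work only when concentrated. Keep arginine within 1–10 mM, as it inhibits growth from 10 mM. Include untreated and glucose-free tubes, but retain compounds that are toxic alone, since they may still protect in low glucose.

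Plate at the start and end, and divide final by initial colony-forming units to obtain survival, S. Protection is log10(S_compound / S_untreated) at the same glucose concentration. Put a confidence interval on the difference in protection between doses, because significance at just one dose does not establish a difference.

Finally, assay the low-dose supernatants to make sure that survivors have not merely used up the sugar. Check hits with reactive oxygen and propidium iodide stains after one hour of exposure. Describe those that work only in low glucose as dose-dependent.

These concentrations are supported in just one auxotrophic background, so titrate again whenever you change strain or density. Do not assume that they apply to exponentially growing cells.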